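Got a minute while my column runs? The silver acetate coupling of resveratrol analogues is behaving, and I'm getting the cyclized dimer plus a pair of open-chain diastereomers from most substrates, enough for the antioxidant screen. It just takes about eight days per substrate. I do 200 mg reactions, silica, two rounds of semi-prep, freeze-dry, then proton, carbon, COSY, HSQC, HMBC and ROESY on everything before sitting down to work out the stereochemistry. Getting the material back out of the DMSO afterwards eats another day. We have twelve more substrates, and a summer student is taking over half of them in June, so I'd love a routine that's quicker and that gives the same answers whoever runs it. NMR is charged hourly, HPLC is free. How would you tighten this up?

The biggest saving is to drop routine DMSO and run fewer spectra. Acetone-d6 evaporates in minutes and separates the benzylic couplings of open-chain 8-O-4′ alcohols, with threo larger by about 1 Hz. In DMSO, neither couplings nor ROESY distinguish them. Try acetone on a securely assigned pair first, especially for 7′-ethers, whose couplings may not separate.

Then run proton and HSQC on everything, HMBC on one open-chain isomer per pair, and carbon once on each new compound for assignment and publication. Match cyclized dimers to reference spectra in the same solvent and keep COSY and ROESY for surprises.

Since HPLC is free, replace the column with a short silica plug to remove silver, scout the separation analytically, and aim for one semi-prep round with a shallow gradient or stacked isocratic injections. Repurify only fractions below 95%. Keep the 200 mg scale, but run three substrates together and freeze-dry overnight. I'd expect about a week per batch.

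Give the student a one-page protocol with fixed NMR conditions, reference spectra and a working rule: within a pair, threo has the larger acetone coupling and both C-7′ and C-8′ downfield, by roughly 0.5 to 1 ppm. These gaps are small, so lone isomers and pairs that don't meet both criteria come to you. You can methylate the phenols on a little of those and remeasure in CDCl3. Have them repeat a finished substrate first, using amber vials because stilbenes photoisomerize.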